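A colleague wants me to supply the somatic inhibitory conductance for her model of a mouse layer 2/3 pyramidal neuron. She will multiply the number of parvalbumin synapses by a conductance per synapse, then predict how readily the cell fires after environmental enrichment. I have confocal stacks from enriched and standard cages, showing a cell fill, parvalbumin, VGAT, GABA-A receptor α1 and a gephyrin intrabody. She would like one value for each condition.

Most people would count boutons facing gephyrin and multiply. But roughly 20–35% of real somatic inhibitory synapses lack detectable gephyrin, and with an intrabody around 60% of touching parvalbumin boutons may show nothing. Undetected gephyrin does not mean a synapse is silent. I could hand her too little inhibition, and any effect of enrichment on gephyrin would become a false change in wiring. Counting everything that touches would add bystanders.

So I will hide the intrabody channel and find the parvalbumin-positive, VGAT-positive boutons on each reconstructed soma. I will keep those with α1 at the interface, using shifted-channel controls to set the allowed distance. That count becomes N in her formula, total conductance = N × mean conductance per synapse. Her mean must represent small synapses too.

I will score gephyrin last and send its fraction separately, alongside appositions and confirmed counts for each cell and mouse. Published findings are mixed and this confocal rule needs validating, so I will check some gephyrin-negative contacts by array tomography before she treats N as absolute.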